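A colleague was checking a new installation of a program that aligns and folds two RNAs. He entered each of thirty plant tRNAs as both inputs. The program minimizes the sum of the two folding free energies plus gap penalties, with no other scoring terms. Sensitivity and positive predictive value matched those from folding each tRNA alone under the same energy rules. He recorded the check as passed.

His conclusion is sound. Self-comparison becomes a concern with pairwise grammars trained on diverged homologs, which can learn to treat conservation as support for pairing. Identical inputs then attract surplus pairs, lowering positive predictive value while sensitivity holds steady. This program scores only free energies and gaps, so conservation earns no reward. Aligning two copies without gaps simply doubles each structure's energy and leaves the best structure the same. Agreement with single-sequence folding is the expected outcome, and he can move on to his real comparisons.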